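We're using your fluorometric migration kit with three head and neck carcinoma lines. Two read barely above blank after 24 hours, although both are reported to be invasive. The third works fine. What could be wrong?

My best bet is that the two lines need different conditions, since the third shows that the detection chemistry works. Many head and neck lines move poorly across bare membrane toward serum alone. Coat both faces with collagen I or fibronectin at 10 µg/mL, starve overnight in 0.5% serum, and seed in serum-free medium over 10% FBS plus 10 ng/mL EGF.

Next, these cohesive cells may be going on as clumps or suffering from long trypsinization. Use an EDTA rinse and brief digestion, strain the suspension, and confirm that your pores are 8 µm. They may also be crossing but giving little signal, because they resist the detachment step or label weakly.

To distinguish these, check the top of a spare insert for clumps at 24 hours, swab it and stain it with crystal violet, then do the same to another after detachment. A bare underside on the first means poor migration, while cells remaining on the second call for longer detachment. A standard curve for each line will reveal weak labeling.

If few cross and the top is clumped, crowding may be letting the cells hold each other back. Try about 20,000 per 24-well insert beside your usual load, staining and counting whole membranes to compare the fraction crossing. If they remain single, try twice the cells and 48 hours, with your working line and a proliferation control alongside. Failing that, use fibroblast-conditioned medium as the attractant, check identity and mycoplasma status, and see whether the published invasion required matrix or fibroblasts.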